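A plant biologist would naturally assume that a protein barely detectable in purified peroxisomes had failed to enter them. Yet an HA-tagged protein can be that scarce while efficiently delivering its RNA cargo, possibly because the tag promotes destruction or export after entry. Anything removed quickly can look as though little ever arrived.

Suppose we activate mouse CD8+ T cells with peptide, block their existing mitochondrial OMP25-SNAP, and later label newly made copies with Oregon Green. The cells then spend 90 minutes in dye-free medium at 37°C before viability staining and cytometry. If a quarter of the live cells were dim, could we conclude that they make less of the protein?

Again, supply is being judged from what is left over.

| Part | Plant | T cell |
|---|---|---|
| Input | Import | Synthesis |
| Reading | Protein band | Green fluorescence |
| Removal | Possibly degradation or export | Autophagy |
| Tempting error | Import failed | Synthesis is low |

The conclusion would not follow. Nearly all activated CD8+ T cells label initially, but a subset loses signal through autophagy within 30 minutes to two hours at 37°C.

Here no lasting cargo records the input, so read before the evidence fades. Wash two or three times in cold buffer and acquire immediately, alongside tag-negative cells. Then follow warm aliquots for 30, 60 and 120 minutes with 20 nM bafilomycin A or vehicle. A dim population that appears only on warming, and shrinks with the drug, indicates clearance.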